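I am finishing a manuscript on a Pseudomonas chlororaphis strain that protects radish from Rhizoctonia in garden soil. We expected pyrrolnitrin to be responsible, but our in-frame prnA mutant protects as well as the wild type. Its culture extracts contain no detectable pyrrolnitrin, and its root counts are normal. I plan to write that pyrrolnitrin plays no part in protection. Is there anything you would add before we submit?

I would add a prnD deletion, because your present data support only the claim that prnA is dispensable. The mutant keeps PrnB, PrnC and PrnD, which could finish an intermediate released by soil neighbors. Clean culture extracts cannot exclude that, even from a strain lacking a global activator.

Remove prnD in frame from the same wild type, and test all three strains together in your garden soil. Then culture each with and without aminopyrrolnitrin, the substrate of PrnD, at a dose that is inactive alone. If you cannot obtain it, try wild-type extract diluted until it no longer inhibits. Run solvent and supplement-only controls, and measure both fungal inhibition and pyrrolnitrin.

If protection drops only without prnD, and feeding restores production in the prnA mutant but not the prnD mutant, outside precursor is the likely explanation. A drop with both deletions points to internal synthesis. No drop with either supports dispensability in this soil.

Finally, complement prnD, repeat the root counts and look for both compounds in soil. Evidence for such bypass is thin and comes from another pathway, so treat it as something to test.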